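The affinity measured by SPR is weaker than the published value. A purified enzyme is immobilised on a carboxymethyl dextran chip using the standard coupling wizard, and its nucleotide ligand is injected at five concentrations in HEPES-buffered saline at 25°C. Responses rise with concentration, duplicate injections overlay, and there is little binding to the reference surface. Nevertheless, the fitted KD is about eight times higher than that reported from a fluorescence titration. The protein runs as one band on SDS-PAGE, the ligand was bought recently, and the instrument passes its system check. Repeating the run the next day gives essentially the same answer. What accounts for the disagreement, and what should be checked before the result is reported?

My best bet is that amine coupling has altered the enzyme, through acidic coupling buffer or modification of lysines near the nucleotide site. Capture it through a biotin or His tag instead, or couple with saturating nucleotide present. Tighter binding would implicate immobilisation. Compare observed and theoretical Rmax too, although completely dead protein lowers Rmax without shifting KD.

Next, match the published conditions, especially magnesium, salt and pH. Standard HBS lacks magnesium, and HBS-EP contains EDTA. Check the nucleotide concentration by absorbance and span 0.1 to 10 times KD.

The published value could also reflect a fluorescent label that strengthens binding, which competition with unlabelled nucleotide would reveal.

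If your enzyme oligomerises to cleave this nucleotide, a crowded chip may promote turnover that mimics dissociation. Lower the density until KD plateaus, and compare with a non-cleavable analogue.

If the gap persists, measure your preparation in solution by fluorescence or ITC, and report both values with their conditions.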